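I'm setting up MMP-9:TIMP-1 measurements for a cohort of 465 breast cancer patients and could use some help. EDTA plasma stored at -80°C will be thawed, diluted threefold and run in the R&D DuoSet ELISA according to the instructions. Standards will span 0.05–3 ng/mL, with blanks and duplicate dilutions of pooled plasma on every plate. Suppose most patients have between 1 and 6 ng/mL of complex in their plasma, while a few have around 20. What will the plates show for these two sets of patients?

Most patients will give readable signals within the standard curve, while the few near 20 ng/mL will read above the top standard and need repeating at a greater dilution.

After threefold dilution, plasma containing 1–6 ng/mL gives about 0.33–2 ng/mL in the well. That sits comfortably inside your 0.05–3 ng/mL range, with the lowest samples at nearly seven times the bottom standard. These wells should show graded colour, and you can interpolate them from a four-parameter logistic fit and multiply by three.

Plasma at 20 ng/mL gives about 6.7 ng/mL in the well, a little over twice the top standard. Those wells will be the most intensely yellow after stopping, and their absorbance may approach the plateau of the assay or the limit of the reader. You will be able to see that they are high, but any extrapolated concentration will be unreliable. At this dilution, the highest plasma concentration you can quantify is 9 ng/mL.

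A hook effect, in which very high samples read falsely low, is not expected. The DuoSet protocol washes away unbound sample before the detection antibody is added, and this is only a modest excess of analyte.

Record the high samples provisionally as above 9 ng/mL, then rerun them at tenfold and twentyfold dilution. A 20 ng/mL sample will give about 2 and 1 ng/mL in the well, and agreement between the two corrected values will confirm that it dilutes linearly. Use those values in the cohort analysis, so that the highest patients keep their proper ranking.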